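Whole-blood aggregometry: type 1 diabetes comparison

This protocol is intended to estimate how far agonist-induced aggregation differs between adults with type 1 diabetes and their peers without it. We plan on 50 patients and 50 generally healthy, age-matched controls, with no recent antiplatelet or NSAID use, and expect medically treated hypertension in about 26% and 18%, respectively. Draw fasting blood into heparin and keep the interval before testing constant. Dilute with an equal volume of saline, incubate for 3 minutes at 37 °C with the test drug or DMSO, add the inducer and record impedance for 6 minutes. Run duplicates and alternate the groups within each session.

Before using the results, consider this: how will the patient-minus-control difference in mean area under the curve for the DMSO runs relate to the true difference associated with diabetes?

The comparison depends on whether anything besides diabetes differs enough between the groups to move the impedance signal. Treated hypertension is an obvious candidate, since both the condition and some of its drugs can affect platelets. What matters, though, is the imbalance, and 26% against 18% is 13 people against 9. If treated hypertension shifted a person's area under the curve by a generous 20%, the eight-point gap would shift the group difference by roughly 1.6% of the mean. Creating a 10% difference would require hypertension to more than double aggregation, which is implausible. Different drug choices in the two groups could make the cancellation imperfect, but only modestly with so few people treated. Some of the excess hypertension may also be a consequence of diabetes itself.

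I also considered whether the shared handling really cancels. Heparin can enhance platelet responses, DMSO can dampen them, and saline dilutes both platelets and plasma glucose. To distort the comparison materially, these would have to act quite differently on patients' blood, and there is little reason to expect that with DMSO at the usual fraction of a percent. Your fixed waiting time and alternating order cover sample ageing and session drift.

Finally, whole-blood impedance depends partly on platelet count and haematocrit. Large differences would complicate a claim about the reactivity of individual platelets, but they are unlikely in otherwise well adults with type 1 diabetes, and a routine blood count will show them.

The patient-minus-control difference in the DMSO runs should therefore be a fair estimate of the diabetes-associated difference under these assay conditions, with no substantial bias in either direction. Any contribution from hypertension should be smaller than the sampling uncertainty with 50 per group. Keep the hypertensive participants in both groups and run the protocol as planned, reporting a hypertension-adjusted estimate alongside the main one.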